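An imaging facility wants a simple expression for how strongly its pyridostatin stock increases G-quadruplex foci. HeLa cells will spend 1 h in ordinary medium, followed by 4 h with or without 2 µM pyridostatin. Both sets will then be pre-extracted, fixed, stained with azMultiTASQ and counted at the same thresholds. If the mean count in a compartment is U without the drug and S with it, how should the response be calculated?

A treated cell's count is its starting level, B, multiplied by the stabilizer's fold effect, F. Thus S = B × F, and F = S/B.

It remains to identify B. When HeLa cells stained this way are pretreated with the destabilizer PhpC, that compound itself lifts cytoplasmic foci roughly four- to fivefold, so U cannot stand for B. Here the first hour is spent in ordinary medium and pyridostatin is the only drug, which gives B = U.

Substituting yields the usual ratio. Report F = S/U for the nucleus and for the cytoplasm.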